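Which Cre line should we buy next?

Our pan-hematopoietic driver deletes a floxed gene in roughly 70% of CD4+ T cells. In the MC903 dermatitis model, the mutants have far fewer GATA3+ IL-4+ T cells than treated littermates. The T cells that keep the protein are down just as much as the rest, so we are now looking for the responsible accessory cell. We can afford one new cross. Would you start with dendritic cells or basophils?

I would hold the order, because you have not ruled out T cells. They produce IL-4 that drives their own Th2 differentiation. If 70% cannot get started, the remainder may go without that signal. A T cell defect and an accessory cell defect can therefore produce the same plots, and you could spend months breeding the wrong cross.

Use your existing line for mixed chimeras first. Put CD45.2 mutant and CD45.1/CD45.2 wild-type marrow, half and half, into irradiated CD45.1 recipients. You would expect 1 − (0.5 × 0.7), or 65%, of donor T cells to carry the gene. Leave them at least eight weeks, apply MC903, and compare protein-negative mutant T cells with wild-type donor T cells, mouse by mouse.

If only the wild-type cells respond, buy a T cell driver. If both respond normally, an environmental cause is likely and your accessory cell search becomes reasonable. If neither responds, cut the mutant proportion before choosing. There is little evidence on how many competent cells are enough, so include recipients of wild-type marrow alone as your benchmark.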